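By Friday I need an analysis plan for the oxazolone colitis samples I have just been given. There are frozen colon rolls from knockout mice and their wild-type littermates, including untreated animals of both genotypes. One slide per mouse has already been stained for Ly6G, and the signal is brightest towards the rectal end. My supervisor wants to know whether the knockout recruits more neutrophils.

Above all, I must restain with neutrophil elastase, E-cadherin and DAPI, identify the epithelium, and count only elastase-bearing cells that lack E-cadherin. That bright rectal end may be largely colonocytes, which normally express Ly6G distally but scarcely at all proximally. A genotype that ulcerates less could therefore seem to recruit more neutrophils. Untreated littermates can't supply a correction, because colitis alters the epithelium, and a clean no-primary slide says nothing about genuine expression.

My trial run will cover both ends of an untreated roll and an inflamed one. After that, I'll analyse a fixed interval measured from the anus, spot-check nuclei for rings or lobes, and manually add neutrophils lodged in epithelium or crypt abscesses. Each mouse gets one number, its total divided by muscularis mucosae length, which avoids the effect of oedema on area.

This procedure hasn't been formally validated, so I'll require near-zero counts in healthy wild-type distal tissue. Any unbroken Ly6G band along the distal surface will be described as colonocytes in the figure legend.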